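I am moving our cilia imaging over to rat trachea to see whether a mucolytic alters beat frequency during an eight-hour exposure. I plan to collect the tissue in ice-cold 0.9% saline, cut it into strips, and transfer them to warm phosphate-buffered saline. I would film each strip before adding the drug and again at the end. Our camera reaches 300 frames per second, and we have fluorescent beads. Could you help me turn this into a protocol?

Collecting in cold saline and comparing each strip with its starting value is customary, but it mixes drug effects with handling effects. In mouse trachea, cold saline promptly silences over a third of the beating cells, and glucose-free buffer lets the frequency sag. The following bath has only limited support in mice and is unvalidated for rats, so treat it as a candidate.

1. Make one liter containing 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM). Potassium and glucose are the important additions. Mouse cilia keep going for twelve hours in this without added calcium, magnesium or buffer.
2. Check whether your drug acidifies the solution or acts through extracellular calcium. If so, supply buffer or calcium to every group.
3. Use the bath for collection, cutting and imaging. Keep the strips at 37–37.5 °C without added CO₂, and do not park them in the refrigerator.
4. Run untreated rat strips for all eight hours, with some in this bath and others in L-15 plus 10% fetal bovine serum. Follow frequency, flow, viability and pH. Mouse cilia speed up by something like a third with glucose, and they also speed up in rich medium, but you must establish the drift in rats.
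5. At each reading, capture one second at about 300 frames per second for frequency. Then capture ten seconds at 30 frames per second to count beating cells and follow 1 µm beads.
6. Divide each bead's net displacement by its path length. Values above 0.9 are typical of fresh mouse tissue, while about 0.2 means Brownian motion. This exposes damaged strips whose remaining cells still beat normally.
7. Adopt the simple bath only if it performs comparably to L-15. Then judge the mucolytic against untreated strips from the same rat, held equally long.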